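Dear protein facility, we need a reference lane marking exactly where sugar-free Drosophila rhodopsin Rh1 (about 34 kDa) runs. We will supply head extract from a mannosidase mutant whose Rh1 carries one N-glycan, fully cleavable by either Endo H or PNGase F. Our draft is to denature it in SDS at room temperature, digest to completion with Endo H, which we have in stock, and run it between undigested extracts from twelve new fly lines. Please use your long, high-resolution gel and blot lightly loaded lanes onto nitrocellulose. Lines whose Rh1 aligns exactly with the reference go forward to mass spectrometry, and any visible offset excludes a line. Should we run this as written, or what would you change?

A reference is useful only if it is the same molecule as the one you hope to find, so it helps to follow what each enzyme leaves behind. Endo H cuts between the two N-acetylglucosamines at the base of the glycan. Even after complete digestion, one sugar of about 203 daltons stays on the protein. PNGase F removes the whole glycan and converts the asparagine to aspartate, a change of about one dalton.

On an ordinary gel, that leftover sugar would hardly matter, since it is only 0.6% of Rh1's mass. On a long gel with thin, lightly loaded bands, it could amount to a few tenths of a millimetre, and sugars can slow a protein more than their mass suggests. Your rule rejects any visible offset. A truly sugar-free line could therefore run just below the reference and be discarded, while a line retaining one sugar would match. Mass spectrometry would catch the wrong match, but it would never see the line you had rejected.

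PNGase F does add one negative charge, but that is usually negligible against the bound SDS, making its product the closer match. The enzyme is inhibited by SDS, which a nonionic detergent overcomes. Because detergent can itself affect migration, the neighbouring lanes need the same mixture.

The remaining choices are sound. Denaturing at room temperature avoids the aggregation that boiling causes in rhodopsin, light loading keeps band positions clear, and nitrocellulose is suitable. You have also established that either enzyme cleaves this glycan fully.

Please make the reference with PNGase F in place of Endo H, adding about 1% NP-40 after SDS denaturation, and bring all twelve undigested extracts to the same final buffer. Endo H certainly leaves a sugar behind. A visible shift is only a risk, but it could exclude exactly the lines you want.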